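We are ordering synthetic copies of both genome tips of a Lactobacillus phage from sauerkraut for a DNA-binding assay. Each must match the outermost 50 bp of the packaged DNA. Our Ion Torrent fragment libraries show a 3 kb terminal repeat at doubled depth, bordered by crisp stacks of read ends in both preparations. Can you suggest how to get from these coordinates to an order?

Hold the order. Missing terminal DNA shifts read stacks and coverage inward together, reproducibly. Either tip could lie roughly 75 bp further out, so your 50 bp copy could miss it entirely. Evidence for that size is sparse, so measure both ends.

Sanger-sequence virion DNA with outward-facing primers inside the repeat, 150–250 bp from each stack, reading well beyond it. Where the signal halves and an untemplated A appears, the preceding base is the tip. Until both are confirmed, consider the coordinates approximate and 3 kb a likely minimum.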